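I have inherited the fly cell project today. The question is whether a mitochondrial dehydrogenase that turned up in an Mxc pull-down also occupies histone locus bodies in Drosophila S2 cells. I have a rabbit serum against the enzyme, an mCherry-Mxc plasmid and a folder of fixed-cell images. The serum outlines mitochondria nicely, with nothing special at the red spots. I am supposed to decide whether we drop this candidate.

Before dropping it, I need to know whether this serum could have seen the enzyme in those spots. Mitochondrial staining cannot tell me. My first thought was anti-mCherry, but that could enter perfectly well while the enzyme's epitopes stay buried. Such blindness is only thinly documented, so I'll check directly.

I need spots that definitely contain the enzyme. I'll replace its mitochondrial leader with GFP, preserving the region used for immunisation, and transfect that alone and with mCherry-Mxc. Both go into my first staining run, with the same serum, fixation and far-red secondary as the experimental cells.

I'll pick spots by GFP, including weak expressers, and verify that diffuse fusion stains. Then I'll calculate (spot − background)/(adjacent nucleoplasm − background) in green and far-red.

If both rise together at Mxc spots, I can trust "no detectable enrichment". If only green rises, the candidate stays open, and I'll retest with another fixative or tag the gene. If the fusion avoids those spots, the serum remains untested there. Fusion recruitment itself won't establish native recruitment or binding.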